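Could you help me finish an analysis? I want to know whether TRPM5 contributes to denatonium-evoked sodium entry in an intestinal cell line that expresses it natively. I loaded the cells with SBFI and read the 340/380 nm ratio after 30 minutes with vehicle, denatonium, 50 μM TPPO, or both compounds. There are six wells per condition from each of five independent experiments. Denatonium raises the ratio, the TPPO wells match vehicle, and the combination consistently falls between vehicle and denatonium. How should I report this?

Report it as partial inhibition by TPPO, using the ordinary calculation.

Blocker experiments become hard to read when the blocker moves the sodium signal by itself. In HGT-1 gastric cells, 500 μM TPPO raises the SBFI signal about as much as 3 mM caffeine does, which hides TRPM5's contribution and makes knockdown the better test. Your TPPO wells match vehicle, so that problem is absent at your dose in your cells.

1. Average the six ratios, R, for each condition within each experiment.
2. Calculate the unblocked response as A = R(denatonium) − R(vehicle).
3. Calculate the remaining response as B = R(both) − R(TPPO).
4. Take 1 − B/A as the fractional inhibition.
5. Give the mean and confidence interval across the five experiments, and plot all four conditions.

If the interval lies above zero, write that 50 μM TPPO reduces the response, supporting a contribution from TRPM5. Describe this as inhibition of the SBFI response, since you have not calibrated the ratio to sodium concentration.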